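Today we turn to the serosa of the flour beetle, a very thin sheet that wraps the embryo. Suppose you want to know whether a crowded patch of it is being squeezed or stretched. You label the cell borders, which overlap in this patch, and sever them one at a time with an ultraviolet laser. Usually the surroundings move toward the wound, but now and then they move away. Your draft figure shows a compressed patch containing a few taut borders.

Before you publish that figure, ask what else the beam struck. In flat, overlapping cells, a nucleus can reach under a border, where your label cannot reveal it. In the fly amnioserosa, hitting one is associated with outward movement in tissue that otherwise moves inward. Your taut borders could therefore be damaged nuclei, and for now you must call them unexplained and possibly artefactual.

So repeat the experiment with histone in a second colour. Find how far damage spreads in pilot cuts. Then take a stack just before each shot, and stay at least that far from every nucleus, including the neighbours'. Take another stack afterwards, and have someone score nuclear damage without knowing which way the tissue moved. Report the hits separately.

The evidence is a correlation in one tissue, with no established mechanism, so test it in your beetles. Aim over some nuclei on purpose, and tabulate direction against hits. Only if outward movement survives among the cuts that spare nuclei should local tension return to your figure.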